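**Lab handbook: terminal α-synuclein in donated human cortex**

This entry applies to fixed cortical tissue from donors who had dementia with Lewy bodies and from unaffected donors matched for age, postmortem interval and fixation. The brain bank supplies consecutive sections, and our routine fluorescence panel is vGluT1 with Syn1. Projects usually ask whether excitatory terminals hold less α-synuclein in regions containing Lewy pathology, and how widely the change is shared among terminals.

Staining fades both when a protein leaves and when its epitope becomes covered. Syn1 targets residues 91–99, on the margin of the fibril core, so used alone it may exaggerate depletion in this tissue.

1. **Pair Syn1 with a C-terminal antibody**, for example one against residues 130–140. This step matters most, because a site outside the core is less likely to be buried. Verify specificity on knockout material if available.
2. **Stain two adjacent series per donor**, each with vGluT1 and one of the pair. Keeping them apart prevents cross-detection of same-host primaries.
3. **Confirm pathology with pSer129 on a third series.** It could otherwise compete with the C-terminal antibody. Excluding pSer129-positive terminals does not eliminate masking.
4. **Define terminals from vGluT1 only**, so that dim ones are included. Record background-subtracted α-synuclein intensity, and count terminal density to detect loss of the terminals themselves.
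5. **Give each antibody a threshold from its own negative control.** Keep it constant across groups so that their counts are comparable.
6. **Average within donors**, who are the replicates. For each antibody, report the positive fraction and the percent intensity loss, 100 × (1 − disease mean / control mean).
7. **Test the counts.** Unequal positive fractions in unaffected donors suggest unequal sensitivity. Repeat with other thresholds, since modest dimming can carry many terminals under a cutoff.
8. **Present both intensity estimates first.** They can be close even when positive fractions differ widely. A fall in both supports depletion. Describe additional loss with one antibody as possible masking, without calling those terminals empty.

The evidence behind this approach is limited, and masking remains unproven, so compare the antibodies in your own material and borrow no correction factor. Affinity differences can also cause disagreement, and truncation can remove C-terminal epitopes. Claims about solubility require biochemical fractionation.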